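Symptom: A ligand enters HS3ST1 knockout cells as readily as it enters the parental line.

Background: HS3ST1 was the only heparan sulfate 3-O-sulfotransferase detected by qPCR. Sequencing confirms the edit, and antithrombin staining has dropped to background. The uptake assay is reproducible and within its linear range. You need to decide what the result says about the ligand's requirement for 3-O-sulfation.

Most people first repeat the qPCR and staining, then declare 3-O-sulfation unnecessary. Both checks can miss the same material. Antithrombin recognizes only certain motifs, and products can be present when transcripts are undetectable. Most of the 3-O-sulfated material may remain, although evidence on how commonly this happens is thin.

Fix the claim first: uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate, and other 3-O-sulfated structures are untested. Then measure what is left.

1. Protease-digest about four million cells per genotype, add a carbon-13 recovery standard, purify by anion exchange, and desalt.
2. Add carbon-13 standards for several 3-O-sulfated motifs, digest with heparin lyases I and II, and add labeled disaccharide standards.
3. Derivatize with 2-aminoacridone and run LC-MS/MS. Include tetrasaccharides, where many 3-O-sulfates end up.
4. Multiply each native-to-standard peak area ratio by the amount of standard. Compare individual species and their sum between genotypes, checking recovery and other sulfation.

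Only structures that disappeared can be called dispensable. Anything outside your panel remains unmeasured.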